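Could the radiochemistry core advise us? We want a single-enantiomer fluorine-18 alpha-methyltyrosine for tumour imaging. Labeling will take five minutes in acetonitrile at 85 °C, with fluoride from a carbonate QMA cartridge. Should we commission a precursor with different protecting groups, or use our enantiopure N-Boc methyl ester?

Heating a chiral ester with a basic eluate raises the possibility of a second, unwanted reaction. DNA footprinting has such a problem, since reagents meant for purines also cut at a thymine substitute, by an unknown route, adding misleading bands.

Ordinary tyrosine N-Boc methyl esters emerge from this labeling nearly racemic. Tosylate elution barely helps, bicarbonate conditioning makes that eluate more basic, and N-trityl tert-butyl protection appears to be the best answer. But that loss needs a removable proton on the stereocentre, and yours carries a methyl group in its place. It cannot enolize, so new protecting groups would buy no enantiomeric purity. Send us the precursor you have, and we will label it by the standard procedure.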